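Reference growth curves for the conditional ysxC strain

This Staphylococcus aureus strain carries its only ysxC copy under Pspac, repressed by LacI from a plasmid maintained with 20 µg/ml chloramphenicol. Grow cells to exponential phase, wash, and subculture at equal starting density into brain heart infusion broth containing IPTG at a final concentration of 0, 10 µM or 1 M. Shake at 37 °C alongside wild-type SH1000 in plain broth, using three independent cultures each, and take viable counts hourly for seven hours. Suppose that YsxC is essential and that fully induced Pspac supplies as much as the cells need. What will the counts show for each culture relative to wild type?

I start with what an IPTG titration assumes: the inducer relieves LacI repression while being too dilute to alter the medium. That holds at the usual Pspac concentrations, up to about 1 mM. Here the top concentration is 1 M, which is about 238 grams per litre and is the strength of a typical stock solution. I couldn't reach it by diluting that stock, and would have to dissolve the powder directly into the medium.

Would the cells care? That adds roughly one osmole per litre or more. S. aureus tolerates osmotic stress well, so I wouldn't assume it dies, but tolerance doesn't mean an unchanged growth rate, particularly in about 24% of a nonmetabolised thiogalactoside. I would expect a lag and slower growth, with no extra induction in return. Wild type in plain broth cannot reveal this, so the defect could be mistaken for incomplete complementation. Chloramphenicol and plasmid carriage also differ from wild type, but their cost in a resistant strain should be small by comparison.

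I also wonder how quickly withdrawal will act. Washing removes IPTG but leaves existing YsxC and ribosomes, so a few divisions can continue, and Pspac leakiness may sustain a little growth afterwards. Seven hours should still separate depleted cells clearly from wild type.

As written, I expect wild type to grow rapidly towards stationary phase. Without IPTG, counts should rise initially and then flatten well below it, without necessarily falling. At 10 µM, partial induction will probably give intermediate growth. At 1 M, counts should fall clearly short of wild type despite sufficient YsxC, possibly below the 10 µM culture, although the severity would need measuring. The concentration is almost certainly a slip for 1 mM, and I would correct it before starting. At 1 mM, the curve should closely follow wild type.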